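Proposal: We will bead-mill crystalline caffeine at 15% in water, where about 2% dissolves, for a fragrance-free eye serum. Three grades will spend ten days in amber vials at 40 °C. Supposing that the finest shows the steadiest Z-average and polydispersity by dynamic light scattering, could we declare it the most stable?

Review: Your conclusion rests on one summary of a mixed population. Such summaries mute whatever happens to a minority. A fracture calculator that pools everyone with a previous break, for instance, understates risk for those with several.

Here the minority would be large crystals, which can settle or miss the sampled volume. I suspect you could pick a grade that has already recrystallised.

Concentrated drug nanosuspensions can grow micron-sized needles while scattering results look acceptable. The finest may be most vulnerable, probably because smaller particles dissolve more readily and feed large ones, especially when warm. Check whether caffeine does likewise. Examine undiluted, redispersed samples at 200× and 500×, before and after storage, and reject any grade with needles over 2 µm before ranking the rest.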